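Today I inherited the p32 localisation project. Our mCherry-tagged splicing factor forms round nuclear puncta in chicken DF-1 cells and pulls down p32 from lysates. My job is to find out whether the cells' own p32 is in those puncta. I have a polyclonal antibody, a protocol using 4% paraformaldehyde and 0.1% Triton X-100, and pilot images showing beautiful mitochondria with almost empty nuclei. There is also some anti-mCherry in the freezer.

I should include cells with GFP-p32 puncta in my first run and see whether the p32 antibody stains those puncta. An antibody can recognise p32 in mitochondria, nucleoplasm and cytoplasmic clumps while missing it in nuclear bodies. Anti-mCherry could reassure me wrongly, since it tests penetration and leaves epitope masking unexamined.

Full-length p32 should head for mitochondria, so I'll replace roughly its first 75 residues with GFP, checking that the epitopes remain. I'll transfect this alone and with our splicing factor, then give every coverslip the same primary and far-red secondary.

I'll outline puncta using GFP and calculate (punctum − background)/(nearby nucleoplasm − background) in green and far-red. I need faint expressers, stained diffuse fusion as proof of recognition, and separate exposures for endogenous p32.

Only if far-red follows green in the splicing factor's puncta does my negative mean "no detectable enrichment". Otherwise recruitment is undetermined. Green puncta themselves prove neither native recruitment nor binding. The evidence for this blind spot is narrow and qualitative, so my antibody may well pass.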